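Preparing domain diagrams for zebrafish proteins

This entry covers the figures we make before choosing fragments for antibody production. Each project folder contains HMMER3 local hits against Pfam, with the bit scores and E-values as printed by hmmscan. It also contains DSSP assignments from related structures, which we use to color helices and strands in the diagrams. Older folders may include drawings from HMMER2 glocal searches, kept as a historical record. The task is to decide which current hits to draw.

Accept hits by Pfam's curated gathering thresholds, as usual. Separate empirical cutoffs are needed when HMMER2 glocal and HMMER3 local alignments are rescored on fold-critical residues, because HMMER3's reported false hits then tend to look more significant. Here the scores come unaltered from one program, and DSSP supplies only the colors.

1. Run hmmscan with `--cut_ga`, or confirm that it was used. Each family's thresholds were chosen for ordinary bit scores like these.
2. Where hits from the same clan overlap, keep the most significant. Related models often recognize the same domain.
3. Draw the envelope coordinates and flag low model coverage. A local match may cover only part of a domain, which matters when choosing a fragment.
4. Add the helix and strand colors after selecting hits. They help you avoid cutting through a structural element.
5. Leave the old drawings in the archive, since they contribute no scores to this decision.
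6. Note the HMMER version and Pfam release, so that someone else can reproduce the figure.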